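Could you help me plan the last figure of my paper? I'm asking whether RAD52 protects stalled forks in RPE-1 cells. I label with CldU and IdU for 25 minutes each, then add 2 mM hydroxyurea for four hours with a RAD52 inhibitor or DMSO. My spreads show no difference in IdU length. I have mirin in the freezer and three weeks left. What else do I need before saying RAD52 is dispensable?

Add an S1 nuclease digestion before spreading. Your forks may have lost one nascent strand while the other keeps the tract fully stained, and more conventional repeats would miss that. S1 removes the leftover strand.

Set up DMSO and inhibitor, each with and without 50 µM mirin, alongside unstalled controls. Permeabilise the attached cells for 5–10 minutes in cytoskeletal buffer containing 0.5% Triton X-100. Wash with PBS and then digestion buffer (50 mM NaCl, 30 mM sodium acetate, 10 mm zinc acetate, 5% glycerol, pH 4.6). Give parallel dishes 20 U/mL S1 or no enzyme for 30 minutes at 37°C. Rinse in digestion buffer and 0.1% BSA in PBS, then scrape, pellet, lyse and spread.

Your key comparison is digested inhibitor against digested DMSO. If shortening emerges only there and mirin rescues it, that supports MRE11-dependent degradation.

Gaps and resected breaks can confuse this reading, so verify nascent-strand exposure by native IdU staining after a 20-minute pulse, and exclude breaks with neutral comets. The effect has had little testing across cell types, so spend your remaining time on independent repeats.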